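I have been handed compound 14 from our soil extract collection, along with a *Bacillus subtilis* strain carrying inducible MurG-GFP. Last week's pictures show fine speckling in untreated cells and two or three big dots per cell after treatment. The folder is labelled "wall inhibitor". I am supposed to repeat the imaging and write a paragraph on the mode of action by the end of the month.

Would I get those dots if the compound only collapsed the membrane potential? I could. MurG apparently binds without the potential and follows fluid membrane domains. Valinomycin clusters MreB, which is thought to pull some domains together and leave others alone. Lipid II binders give big dots too, so what I need to know is what happened to the speckling.

First I will titrate compound 14, valinomycin, vancomycin and nisin to cut exponential growth by 50–70% without lysis, in rich medium at 30°C. Valinomycin starts near 10 µg/mL with 300 mM KCl and gets its own matching medium control.

I will treat at an OD600 near 0.3, since the normal pattern changes with growth phase, then image at 10 and 30 minutes and discard cells that have lost phase density.

The scoring matters most. Each cell gets separate entries for large foci, small foci and cytosolic signal. Small foci beside large ones would resemble valinomycin, although I should expect fewer by 30 minutes. Large foci with no small ones would resemble vancomycin. MurG spilling into the cytosol would resemble nisin. DiIC12 staining should show similar clustering if the fluid domains have moved.

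Next I will test depolarization with both DiSC3(5) and GFP-MinD. My compound could interfere with the dye, and MinD reacts to some drugs that do not depolarize.

Finally I will overlay two GFP-MreB images taken 30 seconds apart. Complete overlap indicates arrested wall synthesis, while movement should continue with valinomycin. I must judge only unclustered MreB on the membrane, because membrane-active drugs can create static clumps.

My paragraph will rest on those last two tests. The MurG patterns are qualitative, come from one drug per class, and earlier work called MurG insensitive to depolarization, so I need to see my own references behave first.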